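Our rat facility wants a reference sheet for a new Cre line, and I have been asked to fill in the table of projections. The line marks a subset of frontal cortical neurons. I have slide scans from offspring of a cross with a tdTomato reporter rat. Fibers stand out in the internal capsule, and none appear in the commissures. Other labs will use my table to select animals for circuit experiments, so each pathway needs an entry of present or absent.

Images like these arise when Cre switches on a genomic reporter in neurons on both sides of the brain. Bundled axons pool their fluorescence, while isolated thin ones may stay below background. The internal capsule could therefore look just as it does whether or not a commissural pathway exists. Any arriving branches would also be mixed with locally labeled ones.

Before entering "absent," I will request injections of a strong Cre-dependent AAV encoding membrane-bound GFP into one hemisphere, covering several frontal sites across animals and including large injections. After three to four weeks, I will make sure that GFP somata carry tdTomato and remain within the correct layer and side. Then I will follow serial sections through both the commissures and the opposite cortex, starting directly across from each injection.

The evidence for this failure comes from limited mouse work, so comparing the two colors is how I will learn whether our rats share it. Until then, the commissural entries will read "not detected by reporter; projection not excluded."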